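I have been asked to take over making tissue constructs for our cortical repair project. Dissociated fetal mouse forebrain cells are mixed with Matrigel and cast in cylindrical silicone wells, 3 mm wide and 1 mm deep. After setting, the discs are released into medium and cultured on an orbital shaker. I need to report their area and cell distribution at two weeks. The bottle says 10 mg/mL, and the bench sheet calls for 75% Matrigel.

The detail that matters is that the discs leave their molds. From then on they are floating in moving liquid, and the matrix has to keep them whole.

Fetal forebrain cells in a little cylinder did remind me of cortical cavity grafts. When a very dense suspension sets in the brain and stays there, one part Matrigel in five total can be enough, and adding more can worsen contact with the host. Support from the walls is a possible reason, though untested. Labs do not all find the same thing, so I would titrate it myself if we ever grafted that way. My discs lose their walls within the hour and have no host edge to fit. I will follow the normal advice to stay above 3-4 mg/mL, which the sheet does at 7.5 mg/mL.

Each well holds π × 1.5² × 1, or about 7.1 µL. Twelve discs need roughly 85 µL, so I will prepare 120 µL.

First I will sterilize the molds, thaw the Matrigel on ice and write down its lot number. Next I will count the cells, bring the required number to 30 µL in cold medium, and fold in 90 µL Matrigel with a chilled tip. I will fill the wells level and incubate them for 30 minutes at 37 °C in a humidified dish. Then I will cover them with warm medium, ease the discs out, and move them with a wide-bore pipette. They will go on the shaker at low speed, with fresh medium every two or three days.

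I will photograph them at release and check for tears the next morning. Provided they are intact, I will keep the recipe, measure their areas on day 14, and section them to see how the cells are spread.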